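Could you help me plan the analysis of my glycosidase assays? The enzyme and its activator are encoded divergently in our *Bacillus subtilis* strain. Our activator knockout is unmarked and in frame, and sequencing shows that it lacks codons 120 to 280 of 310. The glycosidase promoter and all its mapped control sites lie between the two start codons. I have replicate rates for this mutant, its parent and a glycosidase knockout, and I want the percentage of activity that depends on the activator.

You can proceed with the standard comparison. Adjacent genes cause trouble when a regulator deletion also removes the beginning of the target or the DNA controlling it. That is why a library strain should be mapped from its construction primers and rebuilt if it overlaps those features. Your sequencing has answered the question already. The missing segment begins roughly 360 bases into the activator gene, leaving the glycosidase gene and its control sites intact.

1. Normalize each rate to total protein, using cultures harvested under matching conditions.

2. Subtract the activator mutant's mean from the parent's mean to obtain the activity lost.

3. Subtract the glycosidase knockout's mean from the parent's mean to obtain the activity attributable to this enzyme.

4. Divide the first difference by the second and multiply by 100. Report uncertainty based on independent cultures.

This treats other glycosidases as a constant background. If the activator also controls one that cleaves your substrate, use a double knockout to measure the activator mutant's background separately. There is no reason to redesign your deletion.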